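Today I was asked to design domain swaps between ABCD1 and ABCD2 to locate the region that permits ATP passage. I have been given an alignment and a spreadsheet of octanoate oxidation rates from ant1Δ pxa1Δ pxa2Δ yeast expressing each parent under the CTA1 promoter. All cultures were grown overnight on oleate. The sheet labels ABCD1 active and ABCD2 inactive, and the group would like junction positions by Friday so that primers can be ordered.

Before choosing junctions, I need to know that the parents really differ in ATP delivery. These rates cannot tell me. Oleate-fed cells make oleoyl-CoA, which ABCD2 handles well and which apparently competes with ATP. ABCD1 favours longer chains and remains detectable. My chimeras could end up mapping fatty acid preference while I believed I was mapping an ATP pathway.

I will first retest both parents and empty vector. They will get at least 24 hours in selective 0.5% glucose, followed by a night at 28°C on 2% ethanol, free of fatty acids and Tween 80. I can afford the lower induction because enough β-oxidation remains. Then I will compare each parent's octanoate rate with the ethanol vector rate.

I expect ABCD2 to show activity, although its support so far comes only from oxidation, and competition is an inference. I will add oleate to sister cultures to see whether the gain falls, and follow any positive with a peroxisomal ATP sensor. If both parents supply ATP, the project needs a different question, so the primer order waits.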